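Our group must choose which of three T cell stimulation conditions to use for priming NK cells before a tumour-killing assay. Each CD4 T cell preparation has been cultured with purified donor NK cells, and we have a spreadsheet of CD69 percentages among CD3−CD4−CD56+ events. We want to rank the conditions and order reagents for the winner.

Activated T cells can leave NK cells CD3-positive or CD4-dim, pushing a fraction f outside your gate. With P denoting the percentage expressing CD69,

P(all) = (1 − f) × P(retained) + f × P(excluded).

Your spreadsheet holds P(retained), so subtraction gives its error as f × [P(retained) − P(excluded)].

Contact drives both CD3 transfer and activation, so the best condition could be penalised most, although this is inferred. Recovering P(all) requires an identifier that is independent of contact. Before ordering, rerun with NK cells dye-labelled before mixing, and rank on all live dye-positive singlets.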